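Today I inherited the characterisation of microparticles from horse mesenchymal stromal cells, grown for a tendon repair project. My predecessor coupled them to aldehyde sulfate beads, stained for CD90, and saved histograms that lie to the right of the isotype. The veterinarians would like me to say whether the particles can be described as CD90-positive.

That shift could occur without CD90, since antibodies cling to particles in ways isotypes need not match. I need horse cells confirmed to lack CD90, with their particles prepared identically and stained in equal amounts with this same antibody. I will accept only a reproducible excess over those particles, larger than their variation between preparations.

Blocking does not work in everyone's hands, so I will also stain blocked, unloaded beads. Should they stay bright, I will try staining and washing first, then coupling. Even with clean beads, both orders need my negative particles.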